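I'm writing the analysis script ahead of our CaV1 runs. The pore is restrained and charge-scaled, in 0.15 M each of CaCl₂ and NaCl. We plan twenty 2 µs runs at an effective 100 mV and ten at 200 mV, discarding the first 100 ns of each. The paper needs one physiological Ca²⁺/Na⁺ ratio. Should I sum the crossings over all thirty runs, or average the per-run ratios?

Both recipes treat runs driven with different strengths as repeats of one measurement. That holds only if the drive multiplies every rate by the same factor. Where one species wins by shutting out another, it may not, and the runs with the most events can be the least representative.

In your pore, bound calcium shuts out sodium. The extra 100 mV supplies about 10 kJ/mol per charge, which is probably enough to compromise that block, although nobody has established how it fails. Your 200 mV runs would contribute nearly all the sodium crossings, dragging a pooled ratio towards one. Averaging fails for a further reason, as most low-voltage runs will contain no sodium crossing to divide by.

Expect two different answers, around 35:1 at 100 mV and around 1:1 at 200 mV. Have the script calculate each run's effective voltage as scaling factor times field times box height, and sum counts only within a voltage. Quote the 100 mV ratio as your physiological estimate, with an exact counting interval, since it will rest on perhaps four sodium events. Report the 200 mV ratio separately. If those runs can still be reassigned, spend their time at 100 mV.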